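How normal is a control that looks normal? Consider malaria parasites engineered to make a transport protein only while supplied with a drug. They grow well on it, yet their transport can already be impaired, possibly because production is incompletely restored. Withdrawing the drug changes little, and the protein seems unimportant.

The general difficulty is that a comparison cannot reveal a change common to both sides.

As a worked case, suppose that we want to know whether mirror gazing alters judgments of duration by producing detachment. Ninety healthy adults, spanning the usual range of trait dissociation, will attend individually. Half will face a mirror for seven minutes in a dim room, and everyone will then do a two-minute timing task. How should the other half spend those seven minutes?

Whatever fills the interval will define the normal state, and an activity can look uneventful while moving people towards the treated condition. A calm landscape video would correspond to the parasites kept on the drug, with its viewers' composure as misleading as their healthy growth. Any timing change caused by detachment would occur partly in both groups, and we might dismiss it.

Passively watching neutral nature footage alone in dim light raises absorption generally, and raises depersonalization/derealization at average and high trait levels. Give controls a factual article, such as popular art history, with identical room, lighting and duration. The evidence for reading is limited, and it still raises absorption, but it appears to cause little detachment. Measure trait dissociation on another day, rate both states before and after the interval, and inspect the readers' own change at low, average and high trait levels.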